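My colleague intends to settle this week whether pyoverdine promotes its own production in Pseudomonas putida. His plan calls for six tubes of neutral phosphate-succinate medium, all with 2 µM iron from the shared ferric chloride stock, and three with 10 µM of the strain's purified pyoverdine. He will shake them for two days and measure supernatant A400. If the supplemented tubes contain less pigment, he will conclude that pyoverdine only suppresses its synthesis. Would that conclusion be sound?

Comparing supplemented and plain tubes in ferric medium is the routine approach, but its control is already induced. In this medium, P. putida GB-1 makes pyoverdine with 2 µM FeCl3 and almost none with fresh 2 µM FeSO4. Given 10 µM of its own pigment, it reaches the same final level with either salt, lower than the ferric control and higher than the ferrous one. The choice of control thus decides the apparent direction of the effect. He should allow for the same behavior in his strain, which means that his six tubes could not justify the word "only."

The incubation and readout can stay. He needs to add tubes containing newly prepared, 0.2 µm-filtered ferrous sulfate at 2 µM, with the iron going in last. He should also include a 1 µM pyoverdine dose, since even that much drives final levels to tens of micromolar on a ferrous baseline.

I recommend eighteen acid-washed tubes, covering 0, 1 and 10 µM pyoverdine with each salt in triplicate. He should subtract the added pigment and base his verdict on the increase over the unsupplemented FeSO4 tubes.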